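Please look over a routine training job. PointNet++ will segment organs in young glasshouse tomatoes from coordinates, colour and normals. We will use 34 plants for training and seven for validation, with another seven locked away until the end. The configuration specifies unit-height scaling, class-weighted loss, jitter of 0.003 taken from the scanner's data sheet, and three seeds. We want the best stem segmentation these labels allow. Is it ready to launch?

An optimistic final score is the standard objection to so small a dataset, and your locked set answers it.

However, you have fixed the strength of a regulariser from a physical specification, without tuning it. Noise probably protects a data-poor model by spoiling cues that identify individual examples, and there is no reason why a good instrument's error should be large enough to do so.

The cue here is point position in 34 plants, and 0.003 leaves it nearly untouched. The job would run smoothly and report an honest but needlessly low stem score, with nothing to show that a better one was available.

Turn that entry into a search before launching. For this kind of data, values up to 0.01 behave much like zero, while 0.04-0.11 can lift stem F1 by around 0.15, although organ outlines are obliterated. The size of the gain is only thinly supported.

Run your three seeds at each of 0, 0.02, 0.04, 0.08 and 0.12. Calculate normals ahead of the jitter, disable default clipping, and apply new Gaussian noise to the coordinates whenever a training plant is read, changing nothing else. Continue upwards while validation stem F1 improves, fix σ inside the range where it holds steady, and only then unlock the last seven plants.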